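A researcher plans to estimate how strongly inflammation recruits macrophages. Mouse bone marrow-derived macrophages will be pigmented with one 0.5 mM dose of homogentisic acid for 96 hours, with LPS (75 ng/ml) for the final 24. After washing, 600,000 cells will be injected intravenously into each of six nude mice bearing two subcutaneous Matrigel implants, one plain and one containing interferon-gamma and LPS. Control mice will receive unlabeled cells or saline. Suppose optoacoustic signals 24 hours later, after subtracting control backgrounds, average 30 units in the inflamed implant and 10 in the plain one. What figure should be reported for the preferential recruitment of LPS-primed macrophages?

The cells carry a melanin-like pigment formed from homogentisic acid, which raises the question of whether labeling activates them or changes their migration. However, they are deliberately primed with LPS, a strong stimulus likely to outweigh any modest activation by the label. Both implants also draw on the same labeled population in each mouse, so a general change in motility or pigment loading cancels in the ratio. Distorting it would require a selective change in responsiveness to the inflamed site, which nothing here suggests. With backgrounds subtracted, signal should roughly track labeled cell number. Report approximately threefold preferential recruitment (30/10) at 24 hours, with the spread of the six paired ratios.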